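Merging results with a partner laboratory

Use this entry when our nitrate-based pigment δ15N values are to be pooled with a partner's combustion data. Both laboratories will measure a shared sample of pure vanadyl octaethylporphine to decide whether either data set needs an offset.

1. Check our preparation first, because its errors would enter the offset. Habitual UV adds time and solvent nitrogen, while 0.05 M K2S2O8 in 0.5 M NaOH alone converts this compound almost completely.
2. Irradiate half your working-load aliquots for 6 h in dichloromethane. Dry and digest both halves together, each with dedicated blanks, to isolate UV's effect.
3. Continue irradiating natural extracts until their own splits agree, since they may oxidize differently.
4. If corrected nitrate yield and δ15N match within tolerance, calculate the offset from unirradiated aliquots. Otherwise, use the irradiated ones.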